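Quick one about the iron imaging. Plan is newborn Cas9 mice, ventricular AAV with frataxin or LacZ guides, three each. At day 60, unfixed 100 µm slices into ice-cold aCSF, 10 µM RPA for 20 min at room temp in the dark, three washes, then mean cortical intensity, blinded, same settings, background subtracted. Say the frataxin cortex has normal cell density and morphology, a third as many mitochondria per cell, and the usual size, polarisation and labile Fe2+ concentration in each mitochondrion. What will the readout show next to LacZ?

RPA is quenched by labile Fe2+, so with the same iron concentration in each mitochondrion you might expect the two groups to look alike, and you would normally read a dimmer cortex as more iron.

The trouble is that brightness also depends on how much dye the tissue holds. RPA is a lipophilic cation that accumulates in polarised mitochondria. Normal size and polarisation mean each mitochondrion should load and quench about as usual, but you have a third as many per cell at the same cell density. Mean cortical intensity averages over all that tissue, so it falls with mitochondrial content. As a rough estimate, the mitochondrial signal will be a third of the LacZ value. The measured drop could be smaller if nonspecific staining remains or dye supply limits loading in the slice. Blinding, identical settings and background subtraction won't correct it.

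To separate loading from quenching, stain adjacent slices with the iron-insensitive analogue RPAC, or add a membrane-permeant iron chelator and express the initial signal as a fraction of the dequenched signal in the same field. Either normalised measure should come out similar between groups. Imaging individual mitochondria would also help, if you can resolve them.

As planned, the frataxin cortex will be clearly dimmer than LacZ and will look like mitochondrial iron accumulation, even though the cause is fewer mitochondria and their labile iron is unchanged.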